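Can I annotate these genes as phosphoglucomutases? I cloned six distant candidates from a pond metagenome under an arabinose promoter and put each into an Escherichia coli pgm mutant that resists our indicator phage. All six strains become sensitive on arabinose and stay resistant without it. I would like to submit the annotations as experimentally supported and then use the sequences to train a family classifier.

Hold the submission, because all six positives share arabinose. That sugar might restore infection alone, even without a known bypass or measurable polysaccharide recovery, and your classifier would inherit false labels. Whether it does so in E. coli needs testing. Titer the phage on the empty-vector mutant beside your clones and the wild type, with and without arabinose. Count a candidate only if it restores more plaquing than the empty vector does on the same medium. If the empty vector matches them, repeat with a non-sugar inducer before annotating anything.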